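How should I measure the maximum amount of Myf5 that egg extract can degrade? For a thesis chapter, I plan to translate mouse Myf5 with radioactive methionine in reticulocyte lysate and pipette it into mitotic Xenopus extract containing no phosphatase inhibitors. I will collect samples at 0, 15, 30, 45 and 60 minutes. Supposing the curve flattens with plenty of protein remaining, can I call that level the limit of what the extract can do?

No, because that level depends on how you prepare the substrate. Myf5 comes out of reticulocyte lysate already phosphorylated. In mitotic Xenopus extract, it reaches a stable, hyperphosphorylated form sooner and is degraded less completely than Myf5 pretreated with phosphatase. Your curve alone would understate what the extract can destroy.

Divide one translation three ways. Leave one part alone. Give another enough agarose-bound alkaline phosphatase to collapse Myf5 to its fastest band in 30 minutes at 37°C. Incubate the last identically with plain beads. Pass all three through desalting spin columns equilibrated in 20 mM Tris-HCl, pH 7.5, and add 2 µL of each to 18 µL of the same extract at 25°C.

At each time, sum every Myf5 band and divide by the starting sum. Compare plateaus as well as rates, and repeat, since lysates and extracts vary. If plain beads change the curve, measure the phosphatase effect against that control. Which preparation is closer to cellular Myf5 remains unsettled, so put both treated and untreated curves in your chapter.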